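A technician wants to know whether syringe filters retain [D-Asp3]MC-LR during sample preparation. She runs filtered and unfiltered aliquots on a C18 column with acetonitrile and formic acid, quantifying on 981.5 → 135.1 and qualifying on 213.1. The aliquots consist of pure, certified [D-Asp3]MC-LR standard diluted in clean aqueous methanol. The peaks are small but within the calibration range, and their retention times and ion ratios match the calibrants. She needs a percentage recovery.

Peak area sums every coeluting compound that gives the transition. At equal response, area = k(A + I), where A is analyte and I is interferent, so the fractional overestimate is I/A. In extracts dominated by MC-LR, isomers lacking an Adda backbone methyl can supply I, making it necessary to quantify on 539.3 and qualify on 375.2.

These aliquots contain only pure standard, so I = 0 and area = kA. The existing transitions are sound. She should calculate recovery as 100 × filtered concentration/unfiltered concentration, using 135.1 as usual.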